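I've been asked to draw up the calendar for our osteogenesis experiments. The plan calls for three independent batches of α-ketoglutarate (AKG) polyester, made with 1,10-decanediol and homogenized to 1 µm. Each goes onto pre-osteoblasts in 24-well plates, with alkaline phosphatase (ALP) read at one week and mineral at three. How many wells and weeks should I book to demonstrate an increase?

Any replicate calculation assumes that the effect points upward, and all three batches share a co-monomer that we're treating as inert. Whatever holds a payload in a polymer gets liberated along with it. If that substance hurts the cells, replication just measures the harm more precisely. For us it is decanediol, and I could book months for a convincing decrease.

Might the amount be negligible? At 120 µg/mL, dividing by the repeat mass of 284 gives at most about 0.4 mM, below the 1 mM where free decanediol slows proliferation. But these cells swallow the particles, which may concentrate it inside them, so that is no assurance.

Decanediol particles are known to lower ALP and boost cytokines in stimulated macrophages, probably owing partly to the diol's toxicity. Changing to 1,8-octanediol gives increased differentiation with little cytokine change, and that matters more than slow release.

I'll therefore book three syntheses with equal masses of AKG and octanediol, each 36 hours at 120 °C under vacuum. Next comes a one-week ALP pilot, bracketing 60 µg per well for homogenized particles and 20–30 µg for the more potent sonicated ones, against untreated, diol-only and size-matched PLGA wells. Its variance will guide replication for the three-week run.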